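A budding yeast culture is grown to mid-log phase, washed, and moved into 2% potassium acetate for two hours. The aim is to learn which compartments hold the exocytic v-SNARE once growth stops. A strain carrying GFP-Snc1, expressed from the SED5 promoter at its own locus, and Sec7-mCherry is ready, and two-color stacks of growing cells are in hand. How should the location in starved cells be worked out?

The usual approach, overlapping Snc1 with Sec7, assumes that both still reveal their compartments. A punctum appears only where fluorescence is concentrated above background. Weakly expressed GFP-Snc1 turns diffuse in nearly all acetate-starved cells, while its paralog Snc2 stays bright on a remodeled trans-Golgi network. Missing Snc1 puncta therefore cannot establish missing v-SNARE compartments, so tag Snc2 identically.

Overlap also requires a marker that stays attached. Starvation can release peripheral proteins, a class that includes Sec7, so use membrane-spanning Drs2-3xmCherry. Evidence covers one strain background, so compare both paralogs and confirm the overlap yourself.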